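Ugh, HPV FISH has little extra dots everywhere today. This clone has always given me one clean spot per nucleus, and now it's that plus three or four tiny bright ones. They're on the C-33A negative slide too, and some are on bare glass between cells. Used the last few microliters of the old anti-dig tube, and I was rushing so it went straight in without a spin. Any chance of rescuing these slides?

Yes, there's a fair chance. This sounds like aggregated anti-dig from the bottom of the unspun tube. Dots on C-33A and bare glass aren't HPV, so there's no reason to think your clone has changed.

1. Image a few fields now, in case washing weakens the real signal.

2. Soak off the coverslips in 4× SSC with 0.1% Tween 20, or your usual detection wash. Keep the slides wet and protected from light.

3. Wash three times for 5 to 10 minutes in fresh buffer at 42°C with gentle agitation, then counterstain and remount. Try C-33A and one clone slide first. You want a clean negative with the usual spot surviving in the clone.

4. If the dots stay, as aggregates often do, strip and rehybridize one slide. Use 70% formamide in 2× SSC at about 72°C for 2 minutes, dehydrate through cold 70%, 90% and 100% ethanol, and check that the dots have gone before adding fresh denatured probe. Expect some loss of morphology. If you used tyramide detection, the deposit is covalent, so go straight to new slides.

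5. Block and detect with a fresh tube of anti-dig, spun for 10 minutes at full speed in a cold microfuge. Pipette from the top and leave the last few microliters behind.

If washing only partly works, the slides may still do for a quick qualitative check. Aggregates often sit above the nucleus or on the glass, so a z-stack helps separate them from the true spot. For counting integration sites or making a figure, I'd repeat on spare slides.

Include a no-probe slide in that run. If it's speckled even with fresh, spun antibody, replace or filter the block and washes. If only the probed slides are speckled, suspect precipitate in the probe mix.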